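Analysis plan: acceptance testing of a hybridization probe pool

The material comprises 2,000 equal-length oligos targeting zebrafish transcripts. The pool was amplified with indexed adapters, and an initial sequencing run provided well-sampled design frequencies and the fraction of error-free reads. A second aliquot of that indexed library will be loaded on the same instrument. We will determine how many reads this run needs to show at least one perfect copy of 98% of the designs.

Depth will be forecast directly from the amplicon frequencies. Such forecasts become optimistic when ligation, transformation and plating intervene, because cloning can deplete designs beyond the practical reach of further sampling. This run samples the very library already measured, so those frequencies apply.

For N reads, we will average 1 − (1 − u·p·q)^N over all designs, where p is design frequency, u is the usable read fraction and q is the error-free fraction. Undetected designs will contribute zero. We will request the smallest N that reaches 98%.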